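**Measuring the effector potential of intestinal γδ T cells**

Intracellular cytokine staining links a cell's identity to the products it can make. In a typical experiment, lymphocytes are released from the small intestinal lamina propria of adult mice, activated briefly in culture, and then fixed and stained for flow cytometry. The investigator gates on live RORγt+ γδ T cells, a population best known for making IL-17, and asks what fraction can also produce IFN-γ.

Prime the cells with mouse IL-23, at 40 ng/mL for 3 hours at 37°C. Only then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL), and incubate for 3.5 hours more before staining.

Without priming, hardly any IFN-γ appears, even in cells equipped to make it. The conventional inducer, IL-12, is less effective at eliciting cells that make IL-17 and IFN-γ together, so it lowers the total and skews responders toward single producers. Support for this difference is still modest, and its size is best checked by splitting a preparation between the two cytokines.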